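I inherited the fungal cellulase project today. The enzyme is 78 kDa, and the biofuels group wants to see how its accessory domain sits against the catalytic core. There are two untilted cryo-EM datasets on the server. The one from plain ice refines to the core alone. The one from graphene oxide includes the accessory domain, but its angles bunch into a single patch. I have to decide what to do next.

My first impulse is to tilt the graphene oxide grids, but I would lose signal to get views I may already own. A core-only map tells me about most of the plain-ice particles. Some of the others could be whole.

I'll learn the accessory domain's appearance from the graphene oxide averages. Then comes the essential work: I'll restore all the plain-ice rejects, drop the crowded core-only classes, and rerun 2D classification with more classes until new complete views stop appearing. I won't trust a 3D job to make that split. Even sparse classes stay if they show the domain and secondary structure.

If their angles fall outside my patch, I'll pool both intact sets, remove duplicates and refine, watching that the domain stays strong. If they are useful but too few, I'll collect more in thin, plain ice.

The precedent is only one protein, so I need my own intact count. Should no new directions emerge, I'll test 30–35° tilts and continue only if the map improves.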